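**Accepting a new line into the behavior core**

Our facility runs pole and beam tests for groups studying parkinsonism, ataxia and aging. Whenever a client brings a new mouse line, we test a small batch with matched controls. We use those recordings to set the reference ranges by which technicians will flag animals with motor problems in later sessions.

1. **Set both lower and upper time limits.** An upper limit alone misses impaired mice that finish early. BACHD mice aged 2 to 12 months and young N171-82Q mice can do this despite poor rotarod scores, whereas parkinsonian mice are often slow.
2. **Pilot each line, age and task.** Fast finishing is not seen consistently across laboratories, so the expected direction must be checked here with two-sided comparisons.
3. **Standardize the pole session.** To keep runs comparable, start mice head-up on the rough 80 cm rod, 15 mm across. Give five trials, at least 30 minutes apart, on the day after training.
4. **Log errors beside every time.** This is the essential step, because a slide can look excellent on a stopwatch. Take slides, falls, beam slips and start, turn and total times from video.
5. **Summarize controlled descents separately.** Keeping only the quickest trials can favor slides. Record exclusions by genotype.
6. **Cross-check flagged animals.** Rotarod scores and weight-adjusted grip help show what an unusual time means. Never pass a frequently slipping mouse because it was quick.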